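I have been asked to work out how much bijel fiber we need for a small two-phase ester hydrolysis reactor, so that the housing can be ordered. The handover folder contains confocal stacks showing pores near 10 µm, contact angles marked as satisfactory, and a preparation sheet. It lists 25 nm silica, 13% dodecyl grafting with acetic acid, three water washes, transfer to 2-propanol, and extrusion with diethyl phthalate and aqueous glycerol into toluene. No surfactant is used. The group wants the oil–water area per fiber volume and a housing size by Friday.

Area per volume scales inversely with domain size, so my answer depends on whether 10 µm is really what this formulation can deliver. I doubt it. The sheet goes directly from washing to alcohol, which means the silica probably left water near pH 3. From pH 7–8, the more ionized particles should give domains around a tenth as wide, and thus about ten times the area. The contact angles cannot reassure me, since they hardly track this change. My instinct that less charge means earlier jamming also gets the direction wrong.

I need new fibers before I size anything.

First I will calculate silane as target fraction × silica mass × specific area × silanol density / Avogadro's number. Taking 140 m²/g and 4 silanols/nm² gives 0.12 mmol/g at 13% and 0.16 mmol/g at 17%. I will graft both in ethanol, water and acetic acid at 70 °C and wash three times with water.

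Next comes the missing step. I will split each aqueous batch and titrate with 0.1 M NaOH to measured values of pH 7 and 8, saving an untouched control. I must not overshoot, as silica dissolves beyond pH 10. My best prospects are 13% at pH 8 and 17% at pH 7.

After two centrifugations into 2-propanol, finishing at 30–40 wt%, I want to see near-primary particle sizes and somewhat more negative mobilities. I will then extrude into toluene with 16 wt% particles in about 43% 2-propanol, 21% diethyl phthalate and 36% aqueous glycerol (30 wt%) by volume.

Only the microscopy offcuts go into hexane with 5 vol% pentanol, saturated with cetyltrimethylammonium bromide. I will estimate area from core to rim, including water cavities, and divide the required area by that area per volume to get the fiber volume.

The mechanism is unsettled and the settings are specific to these liquids, so a different reactor oil means repeating the grid.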